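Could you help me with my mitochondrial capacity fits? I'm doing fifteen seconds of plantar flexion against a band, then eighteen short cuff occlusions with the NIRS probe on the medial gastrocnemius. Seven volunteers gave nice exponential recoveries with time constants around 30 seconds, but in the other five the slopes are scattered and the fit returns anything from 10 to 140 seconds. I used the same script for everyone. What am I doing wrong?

Most likely those five aren't getting a large enough rise in muscle oxygen consumption, so you're fitting an exponential to noise. Band exercise varies a lot with effort. Compare each person's first slope with their resting occlusion slope: you want a severalfold rise. If it's small, use a stiffer band at about two contractions per second, or extend to 20 to 30 seconds. Aim to desaturate to roughly half their physiological range, since going much lower can make oxygen supply limiting.

Next, suspect incomplete occlusion. Plot the raw traces and look for total haemoglobin climbing steadily during each cuff, which suggests arterial leakage. Use a rapid inflator with the cuff above the knee, typically at 250 to 300 mmHg, as hand pumping is too slow. Support the foot and have them relax completely, because small contractions also scatter the slopes.

The third candidate is thicker fat over the calf. If the signal changes little even during a three to five minute occlusion, measure the fat layer, then try a leaner spot or wider optode spacing. That long occlusion and the overshoot after it also give you the physiological range.

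The same script can also cope with strong signals and fail on weak ones. Apply a blood volume correction, skip the first half second or so of inflation artefact, and fit the next three seconds, checking every window by eye. Use actual times since exercise ended, and get the first cuff on within a few seconds. A workable schedule is six occlusions at 5 seconds on and 5 off, six at 5 on and 10 off, and six at 10 on and 20 off, which captures both the early fall and the plateau.

Bring back one of the five and run two or three trials, inspecting each before they leave. Time constants agreeing within about 10 to 15% can be averaged. If voluntary effort remains erratic, try electrical stimulation, and reject unstable fits by criteria set in advance.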